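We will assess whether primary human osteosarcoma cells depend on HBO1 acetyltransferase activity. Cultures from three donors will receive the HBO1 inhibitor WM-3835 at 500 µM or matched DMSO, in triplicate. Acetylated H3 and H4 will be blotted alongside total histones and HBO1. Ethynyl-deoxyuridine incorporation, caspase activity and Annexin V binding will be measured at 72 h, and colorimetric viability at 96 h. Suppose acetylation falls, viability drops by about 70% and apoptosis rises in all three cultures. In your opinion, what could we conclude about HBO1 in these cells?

The interpretation depends on whether WM-3835 is still selective at the concentration you are using. It inhibits HBO1 at nanomolar concentrations in enzyme assays and is normally used on cells at around low micromolar levels. Your 500 µM is roughly a hundred times that cellular range. The compound also inhibits related MYST acetyltransferases, including KAT6A, and such a large excess is likely to engage those and unrelated proteins. Off-target toxicity would need to account for much of a 70% viability loss to change your conclusion, and at this dose it could easily account for all of it.

Solubility adds to the problem. A hydrophobic compound at half a millimolar may precipitate or aggregate in medium, injuring cells and disturbing the colorimetric reading. Matched DMSO controls for the solvent, but not for either of these effects.

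The blots would not settle the cause. HBO1 will almost certainly be inhibited, so acetylation can fall whether or not that is what kills the cells. Inhibition of other acetyltransferases, or cell death itself, can also lower H3 and H4 acetylation. Agreement among three donors is equally expected from general toxicity.

You could therefore conclude that 500 µM WM-3835 reduces histone acetylation and kills these cultures, but not that they depend on HBO1 activity. First check whether 500 µM is a slip for 5 µM. Then run a series from roughly 0.01 to 20 µM, measuring H3K14 acetylation early, before cells begin dying, and ask whether growth loss and apoptosis follow the doses that remove that mark. Add HBO1 depletion with rescue by wild-type versus catalytically inactive protein. If H3K14 acetylation disappears at low doses and death requires far higher ones, the killing is probably off-target.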